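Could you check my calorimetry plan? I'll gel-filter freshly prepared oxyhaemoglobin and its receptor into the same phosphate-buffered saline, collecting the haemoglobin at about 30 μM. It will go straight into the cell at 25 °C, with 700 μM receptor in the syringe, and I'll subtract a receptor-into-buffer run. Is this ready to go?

With any reactive sample in plain buffer, I ask how much opportunity it has to change before measurement. Lengthy plasma processing, for instance, can erase a drug metabolite, probably through decomposition. Oxyhaemoglobin can similarly lose detectable binding, probably by oxidation, when dialysed overnight at millimolar concentration, and that procedure calls for 1 mM β-mercaptoethanol.

But that failure involves concentrated protein standing for hours. Yours is dilute and goes directly from column to instrument, an arrangement that works without reductant. Run it as written, keeping the 30 μM haemoglobin and 700 μM receptor, and use the same column buffer for your blank.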